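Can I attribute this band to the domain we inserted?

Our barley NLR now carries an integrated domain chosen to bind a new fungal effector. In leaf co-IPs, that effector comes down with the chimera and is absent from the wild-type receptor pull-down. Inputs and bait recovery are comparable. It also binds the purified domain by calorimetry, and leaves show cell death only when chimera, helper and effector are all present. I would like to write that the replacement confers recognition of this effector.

Yes, your data support that sentence.

A band becomes hard to assign when an effector can associate with the parts of the receptor that you kept. This is chiefly a concern for the receptor's original effector, which may go on co-precipitating after a swap although it shows no binding to the replacement and provokes no response. Sorting that out takes a receptor lacking the domain, together with an activation assay.

You are asking about the new effector, and it does not come down with the wild type. That receptor contains all the same retained regions, and you recovered a comparable amount of it. If those regions were enough to capture this effector, you would expect a band in that lane. The association appears with the inserted domain, calorimetry shows direct binding, and the controlled cell death shows that the binding is productive.

Go ahead with the ordinary interpretation. Show the two pull-downs with their inputs, place the binding curve and leaf scores beside them, and state that the replacement confers recognition of this effector.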